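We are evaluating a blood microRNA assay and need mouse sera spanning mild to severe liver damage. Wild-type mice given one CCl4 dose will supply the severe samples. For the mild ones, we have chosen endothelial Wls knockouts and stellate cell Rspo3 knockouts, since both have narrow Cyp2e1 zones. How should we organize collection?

Assign severity only after measuring day 2 ALT/AST and necrosis in each line, alongside identically dosed controls and vehicle-treated mice of each genotype. Similar Cyp2e1 bands can conceal different outcomes. Stellate Rspo3 loss reduces necrosis, whereas endothelial Wls loss can leave no detectable damage, so those supposedly mild sera could resemble baseline.

That protection rests on few animals, and slight transient injury remains possible, so first try a small collection with an earlier bleed. If you later want repair samples from Wls mutants, induce deletion after CCl4 and verify matching initial injury.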